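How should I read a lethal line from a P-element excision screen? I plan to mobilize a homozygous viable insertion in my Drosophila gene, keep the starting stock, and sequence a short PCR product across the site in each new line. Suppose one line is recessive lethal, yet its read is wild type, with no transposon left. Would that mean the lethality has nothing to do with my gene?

No. It can still be an allele, and could carry a tiny indel 1–2 kb away, beyond your read. Evidence for such indels is thin, coming from one insertion, so let a cross decide. Cross the line and its parent to a deficiency spanning the gene. If both complement, outcross and look elsewhere. If only the excision fails, keep it and sequence the whole gene and its flanks against the parental stock. Treat any unique change as a candidate, since the real lesion could lie elsewhere in the region.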